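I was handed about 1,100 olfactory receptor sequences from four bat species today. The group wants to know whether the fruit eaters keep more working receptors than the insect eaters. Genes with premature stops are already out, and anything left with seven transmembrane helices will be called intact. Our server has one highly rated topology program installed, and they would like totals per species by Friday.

The diet comparison rests on the helix counts, since one missed helix turns an intact receptor into an apparent loss. The program's rating can't reassure me. Benchmarks strip out similar sequences, while mine are all relatives, so one weakness could repeat hundreds of times. A good general performer can miscount about half of a family, even with profiles and a fold this familiar.

So my first job is to run several different algorithms on well-characterized receptors from each large subfamily, through our own pipeline, and record the fraction of proteins each gets right. I can't borrow a ranking, because labs' results conflict and concern older versions. Our program may be fine, and this check will tell me.

I'll use curated annotations where they exist, remembering that many are predictions too. Elsewhere I'll remove any signal peptides and constrain a topology hidden Markov model with per-residue votes, weighting predictors by accuracy (0 to 1) and experimental topology from close homologs by about 20. I'll inspect odd counts and split votes before comparing diets.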